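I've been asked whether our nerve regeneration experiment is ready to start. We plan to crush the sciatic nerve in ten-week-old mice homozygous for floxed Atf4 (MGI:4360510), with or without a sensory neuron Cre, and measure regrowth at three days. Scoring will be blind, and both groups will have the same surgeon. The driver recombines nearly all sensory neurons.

Patchy deletion is the obvious worry, but this driver is efficient enough. I'm less sure about having an engineered baseline and nothing untouched. A control that already does the treatment's work leaves little difference to measure. Bare steel can remove so much virus during long wet contact that an antiviral coating looks useless beside it.

My steel would be the floxed allele, and I could wrongly decide that regrowth doesn't need ATF4. This allele has in fact been found to be null without Cre, because its cassette disrupts the first splice donor. That rests on one colony, but I'll assume it of ours.

So we aren't ready. I'll sequence the insertion junctions, intercross heterozygotes without Cre, and blot injured ganglia from homozygous and wild-type littermates, confirming injury with an ATF4-independent marker. If only the wild types make ATF4, we need another, validated allele.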